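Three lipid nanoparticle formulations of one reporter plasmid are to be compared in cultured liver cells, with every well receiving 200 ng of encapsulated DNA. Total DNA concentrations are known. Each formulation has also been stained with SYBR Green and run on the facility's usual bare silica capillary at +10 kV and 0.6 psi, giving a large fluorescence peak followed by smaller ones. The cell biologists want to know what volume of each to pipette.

These traces were recorded at positive voltage with plasmid as the cargo, so they cannot supply the doses. The required volume is V = 200 ng / (total concentration − free concentration), which depends on isolating free DNA.

Each species moves at roughly v = u + (μ + μₑₒ)E, where u is pressure-driven velocity, μ its own mobility, μₑₒ the electroosmotic mobility and E the field. At pH 8, plasmid and stained particles both have μ near −4 × 10⁻⁸ m²/V·s, and their signals overlap, although free mRNA would resolve. Calling the shared peak particles makes V too small, while calling it free DNA makes V too large.

Now bring μₑₒ near zero with a neutral coating, and rerun at −10 kV with 0.6 psi forward pressure. Both remaining terms point toward the detector, and free plasmid arrives well ahead. The equation does not predict that gap, which may reflect different streamlines, so confirm the early peak by spiking each formulation.

Convert its area to ng/µL with matrix-matched standards, correct for dilution, and substitute to obtain V in microlitres.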